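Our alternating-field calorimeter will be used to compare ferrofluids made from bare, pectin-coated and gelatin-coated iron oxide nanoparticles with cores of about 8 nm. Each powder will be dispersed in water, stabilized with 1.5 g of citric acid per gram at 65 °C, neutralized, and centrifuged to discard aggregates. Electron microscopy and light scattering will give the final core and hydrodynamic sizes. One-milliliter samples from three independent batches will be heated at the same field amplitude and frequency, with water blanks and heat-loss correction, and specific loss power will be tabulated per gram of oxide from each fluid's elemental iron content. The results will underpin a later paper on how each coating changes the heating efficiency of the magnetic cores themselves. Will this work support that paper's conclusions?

The citric acid dose stands out to me. At 1.5 g per gram, there are about 7.8 millimoles of acid for roughly 13 millimoles of iron in bare oxide, and proportionally more where polymer makes up part of the powder. Warm citric acid dissolves iron oxide, and 8 nm cores expose around 145 square meters per gram. With one-to-one complexes, there is capacity to bind over half the iron, although the amount actually dissolved will depend on time.

That iron would not necessarily leave the sample. Citrate keeps it soluble through neutralization, and centrifugation removes aggregates while retaining the solution. Elemental analysis then counts it as oxide, although it produces essentially no heat. If 30 percent were dissolved in one fluid and 10 percent in another, identical cores would appear to differ in specific loss power by nearly 30 percent. Since coatings can alter both acid access and the fraction of particles pelleted, this error could track the coating and repeat across all three batches. Water blanks would miss it.

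Etching and centrifugation could also change the surviving size distribution, which strongly affects heating. However, final core and hydrodynamic sizes are being measured, so substantial shifts would be visible. Those measurements would not reveal how much dissolved iron remains.

The coatings themselves might also end up in solution. Citrate competes with polymer carboxyl groups for surface iron, so some pectin or gelatin could detach. Light scattering cannot cleanly distinguish a retained shell from a small cluster, and the bare particles will really be citrate-coated.

As planned, I don't think this will securely support the paper. I am confident that dissolved iron is a serious risk, though unsure of its size. I would wash each finished fluid by ultrafiltration until the filtrate is essentially iron-free, before sizing, calorimetry and iron analysis, and confirm by infrared spectroscopy with thermogravimetry that the washed particles still carry their polymers.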